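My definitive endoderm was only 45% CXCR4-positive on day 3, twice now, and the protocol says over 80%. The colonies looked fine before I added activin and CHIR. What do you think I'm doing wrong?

My best bet is starting density, which can be wrong even when colonies look healthy. Large, packed colonies respond unevenly and keep undifferentiated centers, while sparse cultures die back. Seed single cells with 10 µM Y-27632 at 50,000, 100,000 and 150,000 per cm², and induce the next day without the inhibitor. Many lines do best at around 60 to 80% confluence.

Next is the CHIR exposure. A usual starting point is 3 µM for the first 24 hours only, with 100 ng/mL activin A throughout and daily feeds. Too little leaves cells pluripotent, while too much or too long pushes them toward mesoderm.

After that, I'd suspect the medium or the activin. Insulin and serum oppose endoderm formation, so use RPMI with B27 minus insulin, or keep serum at 0.2% or less for the first two days. Rinse off the maintenance medium before induction. If both runs shared an activin stock, try a fresh one, aliquoted with carrier protein.

The quickest way to separate these is to stain a day 3 well for SOX17 and OCT4. OCT4-positive patches suggest crowding or weak signaling, while cells negative for both suggest mesoderm from excess CHIR. If most are SOX17-positive, the problem is your flow staining. In that case, harvest briefly with Accutase, stain live cells, exclude dead ones and check the antibody titration.

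For the next attempt, I'd run one plate with those three densities against 2, 3 and 4 µM CHIR, using fresh activin, and read duplicates on days 3 and 4. Some lines just need the extra day. Expect a fair amount of death in the first two days, which is fine as long as the survivors fill in.

If nothing reaches 80%, test for mycoplasma and run a line known to work alongside yours. If only yours fails, thaw an earlier passage or try a commercial kit such as STEMdiff Definitive Endoderm.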